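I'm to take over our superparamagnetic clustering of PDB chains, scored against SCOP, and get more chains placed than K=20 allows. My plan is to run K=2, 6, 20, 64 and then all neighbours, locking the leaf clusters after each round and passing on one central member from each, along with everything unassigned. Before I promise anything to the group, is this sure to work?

For PDB, the benefit is established. I can expect about 5–10% more chains than at K=20, with an error rate lower by a sixth to a third, though I can't guarantee exact figures. A fresh all-neighbour run would add errors mostly among chains already placed, even while getting nine in ten newcomers right.

Why the rounds help is unproven. They might just preserve small, pure fragments, which majority-label scoring rewards. I'll go ahead, promise better coverage and label accuracy, and count clusters per SCOP family before calling any leaf a whole family.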